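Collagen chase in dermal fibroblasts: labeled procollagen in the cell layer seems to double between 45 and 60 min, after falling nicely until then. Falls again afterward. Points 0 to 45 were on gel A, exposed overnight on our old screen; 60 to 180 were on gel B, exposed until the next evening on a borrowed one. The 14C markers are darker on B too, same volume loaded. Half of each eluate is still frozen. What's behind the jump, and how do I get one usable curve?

The jump is almost certainly an exposure artifact. It coincides with the change of gel, and B had a much longer exposure on a different screen. The darker 14C markers show that the same radioactivity gave more signal.

If you still have both gels, expose them side by side on one freshly erased screen and read them in a single scan. Subtract local background and check that nothing is saturated. The markers should now agree and the jump should disappear, without using any sample.

For a provisional curve today, calculate the B to A ratio for several unsaturated marker bands and divide the B values by the average. Don't scale by exposure time, since screens differ in sensitivity, or force the 45 and 60 min points to meet, since that erases real secretion.

If the gels are gone or the markers still disagree, run equal fractions of all the frozen eluates on one gel, which also makes the best figure. Reheat and mix them fully first, as SDS precipitates in the cold. Should a step survive that, check whether the early and late samples were processed in separate batches.

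Whenever a chase needs two gels, load one shared sample on both.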